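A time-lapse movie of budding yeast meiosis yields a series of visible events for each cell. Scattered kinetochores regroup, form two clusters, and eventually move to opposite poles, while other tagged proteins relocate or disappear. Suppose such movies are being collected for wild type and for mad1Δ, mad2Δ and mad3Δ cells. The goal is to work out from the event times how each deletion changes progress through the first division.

Let regrouping occur at t0, splitting at t1, and anaphase I at t2. A marker appearing at t2 + d gives an apparent metaphase of (t2 − t1) + d, so comparisons require similar d across genotypes.

Cdc14 release fails this requirement: in mad1Δ and mad2Δ, though not mad3Δ, it often precedes t1, producing negative durations. Abrupt, sustained loss of bulk Rec8 still accompanies anaphase, so use it for t2.

The total equals (t1 − t0) + (t2 − t1). These two mutants increase the first term and decrease the second, so report each separately.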